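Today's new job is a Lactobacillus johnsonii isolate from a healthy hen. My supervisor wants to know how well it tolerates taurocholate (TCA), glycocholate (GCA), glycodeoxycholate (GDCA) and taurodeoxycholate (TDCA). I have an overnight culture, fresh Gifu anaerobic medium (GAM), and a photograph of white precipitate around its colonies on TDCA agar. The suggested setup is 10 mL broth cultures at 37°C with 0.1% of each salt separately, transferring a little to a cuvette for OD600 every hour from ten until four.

A cuvette reading describes a culture only if that culture is fluid enough to mix and sample evenly. With 0.1% GDCA, GAM may lose that property over the course of incubation and end up solid. A tube that pours at ten could be useless by afternoon. Background subtraction cannot repair a bad aliquot, and viable counts would inherit the same fault.

My key decision is therefore to use 0.05% GDCA, or 5 mg per 10 mL. The other three get 10 mg per 10 mL as suggested. That includes TDCA. Neither its deoxycholate core nor the photograph is a reason to cut it, since precipitation over days on agar does not establish trouble over hours in broth.

The gelling is sparsely documented, and I cannot say when it would start. Tomorrow I will rehearse the whole six hours with and without bacteria, tipping each tube and drawing from it hourly. Thickening without bacteria points to the medium, whereas thickening only with them hints at acidification or hydrolysis of the salt. Either way, those readings are void and I retest with less.

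For the real run, I need a bile-free culture and a sterile blank for each medium. Each hour I will work out 100 × (treated OD600 − its blank) / (control OD600 − its blank). I will label the axis relative turbidity and count colonies before saying that any cells died.

Because my doses now differ, I will add a set with all four salts at about 1 mM to compare their toxicity. Should my supervisor want GDCA at 0.1% or above, that question moves to MRS plates containing about 0.1–0.75%. After five anaerobic days, the lowest level preventing growth is the minimum inhibitory concentration.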